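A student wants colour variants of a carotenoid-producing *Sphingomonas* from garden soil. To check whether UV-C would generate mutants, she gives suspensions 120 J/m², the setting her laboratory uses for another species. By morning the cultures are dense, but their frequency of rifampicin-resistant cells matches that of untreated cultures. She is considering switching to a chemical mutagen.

**1. Has she shown that UV cannot mutagenise this organism?**

No. The borrowed setting may kill so many cells that few induced mutants remain. A dense culture is no reassurance, because a small surviving population can refill the tube. Her result is inconclusive until she tries lower doses.

**2. What should she do next?**

She should split independent mid-exponential cultures across 0, 2, 5, 10, 20 and 120 J/m², holding medium, density and depth constant, and measure survival straight away. After dark regrowth, she should divide resistant counts by viable counts, allowing for dilution. Induction at each dose is the median of these frequencies divided by the untreated median, assessed by a rank-based test with multiple-comparison correction.

**3. How should she choose her working dose?**

She should look for clear induction with enough survivors to screen, extending downward if the smallest dose works best or remains highly lethal. The evidence for hidden responses comes from a few pseudomonads, so her own series must decide. If her organism proves very tolerant, it may need more UV.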